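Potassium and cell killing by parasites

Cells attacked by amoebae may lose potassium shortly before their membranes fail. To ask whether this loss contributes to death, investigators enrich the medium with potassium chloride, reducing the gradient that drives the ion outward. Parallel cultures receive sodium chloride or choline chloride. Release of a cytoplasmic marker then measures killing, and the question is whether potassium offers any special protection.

Answer this by comparing potencies. At 50 mM, sodium or choline chloride can itself prevent most killing, making a selective effect appear nonspecific. Test each salt in twofold increments from about 1.5 to 50 mM added, alongside unsupplemented cultures, and fit the concentration giving half its maximal protection (IC50). Divide each control's value by the KCl value. Ratios dependably above one support selectivity even when all salts protect at the top dose. Confirm that potassium sulfate, at half the molarity, behaves like KCl. Establishing that the host is the target takes separate experiments.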